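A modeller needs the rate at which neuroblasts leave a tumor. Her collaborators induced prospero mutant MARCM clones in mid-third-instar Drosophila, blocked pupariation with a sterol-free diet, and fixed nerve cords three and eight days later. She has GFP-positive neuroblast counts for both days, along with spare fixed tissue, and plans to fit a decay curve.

A cell enters these counts only if it both persists and still expresses its reporter. Thus G = fN, where G is the green count, N the true number and f the labelled fraction. After roughly a week, late-induced mutant neuroblasts turn quiescent-like, and many go dark but keep Miranda. Because f falls, G can decay with N unchanged. She must therefore measure N directly by staining the spare tissue and counting all cells in supernumerary Miranda-positive clusters, then fit those totals. No general value of f is established, so she should calculate G/N for each day.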